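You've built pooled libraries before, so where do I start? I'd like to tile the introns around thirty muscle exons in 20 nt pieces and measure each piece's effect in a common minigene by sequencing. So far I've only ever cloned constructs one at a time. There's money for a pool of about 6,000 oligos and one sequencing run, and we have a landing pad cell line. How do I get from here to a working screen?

Start with the minigene, before ordering oligos. You need a test exon with roughly 50% inclusion in your landing pad line, and a few known enhancers and silencers that move it when cloned individually. If the line isn't muscle, expect to miss some muscle-specific elements, or plan to express regulators such as RBFOX or MBNL.

Tiling 150 nt on each side in 5 nt steps gives about 1,620 pieces, avoiding the core splice sites. Three barcodes each uses 4,860 oligos, leaving room for scrambles, positive controls and motif mutants. Test each piece on its native side of the exon, using two separately amplifiable subpools.

Take each subpool's baseline from a few dozen unrelated 20 nt controls, and judge hits against their spread. Even a published "neutral" insert can carry a short intronic element, which would skew every score. Screen the controls, including cloning junctions, against conserved intronic motifs as well as exonic enhancers and silencers. Some may still shift splicing, so compare them with each other.

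Because the pieces are spliced out, the barcodes must sit in the last exon. Put each piece and its designed barcode on one oligo, clone the pool, then insert the intervening constant sequence by Golden Gate. This saves a sequencing run to pair them. Screen the designs for your enzyme sites, amplify for about 10 to 12 cycles, electroporate, and recover at least 100 colonies per oligo at each step. Sequence twenty clones to check pairing.

Aim for 100 or more independent integrants per oligo in each of three replicates. Reverse transcribe with a UMI primer, keep PCR cycles low, and read the junction and barcode with paired ends. About 10 million reads per replicate is plenty.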